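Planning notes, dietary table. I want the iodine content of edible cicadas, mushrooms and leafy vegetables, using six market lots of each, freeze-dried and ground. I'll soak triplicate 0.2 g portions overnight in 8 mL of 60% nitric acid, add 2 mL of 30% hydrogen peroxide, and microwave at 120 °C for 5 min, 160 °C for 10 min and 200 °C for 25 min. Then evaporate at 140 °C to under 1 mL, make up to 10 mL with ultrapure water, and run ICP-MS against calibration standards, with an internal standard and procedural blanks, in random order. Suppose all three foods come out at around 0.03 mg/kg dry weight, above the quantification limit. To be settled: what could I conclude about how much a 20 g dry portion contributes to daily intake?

At face value, 0.03 mg/kg × 0.020 kg gives 0.6 μg, or 0.4% of an adult's 150 μg daily requirement. That assumes the iodine reaches the instrument.

Digestion should be nearly complete for 0.2 g at 200 °C, but the evaporation is a real problem. Nitric acid and peroxide can convert iodide to volatile I₂, which escapes on venting and during boiling down at 140 °C. Any iodine oxidised to iodate would stay, but that fraction is unknown and may vary between foods. Most could be lost.

Blanks cannot reveal this, and an internal standard of another element won't track it. Three such different foods giving the same low value could reflect losses plus iodine carryover, which is troublesome in acid solutions.

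Change the preparation: extract fresh portions with tetramethylammonium hydroxide in closed vessels at about 90 °C for 3 h, use alkaline standards and rinses, and carry an iodine-certified reference material and spikes through the procedure.

The planned figures cannot establish dietary contribution. A portion could supply many times 0.6 μg, so that value stays out of the table.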